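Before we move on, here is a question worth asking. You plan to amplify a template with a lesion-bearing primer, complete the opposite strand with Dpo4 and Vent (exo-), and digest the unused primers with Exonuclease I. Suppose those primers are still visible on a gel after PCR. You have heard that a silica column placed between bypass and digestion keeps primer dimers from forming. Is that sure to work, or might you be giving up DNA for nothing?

It is a fix that works in practice, though the support is bench experience and not a controlled comparison, so I would stop short of a guarantee.

Here is what you are avoiding. When Exonuclease I goes straight into a finished bypass reaction that still holds primers and dNTPs, you can get primer dimers. You cannot rely on the nuclease winning the race just because the polymerases are thermophilic. Dpo4 probably keeps working at 37 °C and extends primers that pair briefly at that temperature. Once a dimer is double-stranded, Exonuclease I leaves it alone.

Notice that the fix does not depend on blaming the right enzyme. The column takes away both polymerases and their nucleotides, for the price of one step and probably a little DNA.

So, with your primers still visible, purify the moment bypass ends. Put the DNA in a magnesium-containing exonuclease buffer, add 0.5 µl of heat-labile Exonuclease I per 100 µl, and digest for 4 min at 37 °C. Keep it on ice until the block reaches 80 °C, inactivate for 1 min, and purify once more.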